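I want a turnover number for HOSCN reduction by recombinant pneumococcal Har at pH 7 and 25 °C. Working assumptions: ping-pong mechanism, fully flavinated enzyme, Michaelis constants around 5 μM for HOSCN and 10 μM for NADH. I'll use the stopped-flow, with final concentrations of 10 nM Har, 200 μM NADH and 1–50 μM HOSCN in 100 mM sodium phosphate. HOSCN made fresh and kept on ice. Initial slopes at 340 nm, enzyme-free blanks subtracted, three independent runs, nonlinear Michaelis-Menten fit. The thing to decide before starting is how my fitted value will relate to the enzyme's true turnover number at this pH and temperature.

For a ping-pong enzyme, v/[E] = kcat/(1 + Km,NADH/[NADH] + Km,HOSCN/[HOSCN]). Fitting the HOSCN dependence extrapolates away the last term but leaves the NADH term. The fitted turnover number is therefore kcat/(1 + 10/200), or about 0.95 kcat, and the apparent HOSCN Km is about 4.8 μM. The highest concentration reaches about 91% of the fitted maximum, so the extrapolation is short.

If the result were wrong despite clean blanks and agreeing runs, one hidden cause could be a shared error in HOSCN concentration, since the reagent decomposes. However, losing the same fraction throughout the dilution series changes the fitted Km and leaves the maximum unchanged. Fresh, cold stock and short measurements make a serious progressive loss unlikely.

Another candidate is substrate depletion during the initial slope. At an illustrative turnover number of 100 per second, 10 nM enzyme consumes at most 1 μM per second, leaving roughly half a second before a tenth of the lowest HOSCN concentration is used. Stopped-flow resolves that easily. Those points will be noisy, but the maximum depends mainly on the higher concentrations, where the signal is larger and the linear period longer.

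Finally, enzyme-free blanks cannot reveal Har oxidising NADH with dissolved oxygen. That side reaction would have to reach roughly a tenth of the HOSCN-driven rate to matter. This is unlikely for an efficient reductase when saturating HOSCN competes for the reduced enzyme, and one shot without HOSCN would put a limit on it.

Under the stated assumptions, the fitted maximum divided by the active-site concentration should be about 5% below the true turnover number at pH 7 and 25 °C. The plan can proceed as written, with the value reported as an apparent kcat at 200 μM NADH or multiplied by 1.05 to estimate the fully saturated value.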